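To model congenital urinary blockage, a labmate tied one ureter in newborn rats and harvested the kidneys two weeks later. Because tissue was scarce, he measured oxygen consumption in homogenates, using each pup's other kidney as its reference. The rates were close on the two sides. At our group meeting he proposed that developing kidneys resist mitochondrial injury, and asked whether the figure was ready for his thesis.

Matching rates cannot show resistance, since the reference kidney may have declined too. It carried extra filtration and shared the injured pup's blood. In mice, two weeks of obstruction can substantially impair the opposite kidney's mitochondria, although newborn rats need their own check.

He should repeat the experiment with sham-operated littermates, assay all kidneys together at equal protein concentration, and estimate each side's difference from sham with a confidence interval. Until then, his figure shows no detected difference between sides, which fits either no injury or injury to both.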